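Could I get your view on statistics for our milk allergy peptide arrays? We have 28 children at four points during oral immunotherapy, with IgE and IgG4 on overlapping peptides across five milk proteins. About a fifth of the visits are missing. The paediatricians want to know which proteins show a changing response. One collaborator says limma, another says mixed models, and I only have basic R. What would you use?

I'd use mixed models, one per protein and antibody class. Those ten models answer the paediatricians' question directly, keep children with missed visits, and need little R.

1. Subtract background, floor low values at a small positive number, take log2, and use the median of replicate spots. Check for saturation and batch effects. Avoid quantile normalisation, which could erase a real overall IgG4 rise.

2. Average the log values across each protein's peptides, giving one score per child, visit and antibody class. Plot each child's trajectory.

3. Load lmerTest and, for each protein and class, run `fit <- lmer(score ~ factor(visit) + (1 | child), data = d)`. Then `anova(fit)` tests for change over time and `plot(fit)` checks the residuals. Add batch as a term if needed.

4. Correct the ten p-values with `p.adjust(p, method = "BH")`. Use emmeans to get differences from baseline with confidence intervals, and present them as fold changes.

5. Draw peptide heatmaps in sequence order and count positive peptides per protein, using a cutoff fixed from negative controls. An average can hide one changing epitope among many silent peptides, so look at these before calling a protein unchanged.

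6. Find out why visits were missed, and don't fill them in. The models assume that missingness is explained by the data you included, which may fail if children left because of reactions. Compare baseline values for those who left and stayed, and repeat the analysis in completers as a rough check. If dropout was mostly due to reactions, get a statistician's help with a sensitivity analysis.

Limma is the better choice if the question becomes which peptides change, because it stabilises variance estimates across hundreds of tests. Use duplicateCorrelation with child as the block, and trust runs of neighbouring peptides more than isolated hits.

For the paediatricians, make one figure with five panels showing IgE and IgG4 fold changes over time.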